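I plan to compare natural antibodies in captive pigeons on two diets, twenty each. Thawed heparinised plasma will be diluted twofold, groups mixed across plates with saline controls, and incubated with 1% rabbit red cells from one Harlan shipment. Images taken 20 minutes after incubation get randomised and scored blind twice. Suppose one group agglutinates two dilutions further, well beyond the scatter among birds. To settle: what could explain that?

Two dilutions means roughly four times the agglutinating activity, so any alternative explanation has to be that large and also follow diet. Rabbit cells can differ between suppliers in surface antigens and condition, perhaps enough to move an endpoint by a well or two. Yours come from one shipment, though, and the groups are mixed across plates. Both the source and any ageing of the cells therefore affect the groups alike, while the saline controls will reveal spontaneous clumping.

I also considered whether the assay could run short of antibody or time. Assuming 25 μL volumes, each well holds roughly four million red cells. Plasma with roughly 1 mg/mL IgM, diluted 64-fold, still supplies tens of thousands of IgM molecules per cell, of which only a small fraction will recognise rabbit antigens. That fraction running out is the endpoint you want to measure. Cell numbers would have to differ severalfold to move it two wells, against pipetting errors of a few percent. Settling time is likewise shared by both groups.

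Could something else in the plasma bridge the cells? Lectins from a legume-rich feed could follow diet, but they generally need something approaching micrograms per millilitre to agglutinate. Intact lectin absorbed into blood is likely to be far below that even before you dilute it, so it is a poor candidate for a fourfold shift.

The likeliest explanation is a real, diet-associated difference in circulating antibodies that agglutinate rabbit cells, chiefly natural IgM. You can report an approximately fourfold higher natural antibody titre in that group. The titre won't distinguish more antibody from more avid antibody, or tell you whether diet acted through nutrition or stimulation by gut microbes, but those are routes to a real difference in the activity you set out to measure.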